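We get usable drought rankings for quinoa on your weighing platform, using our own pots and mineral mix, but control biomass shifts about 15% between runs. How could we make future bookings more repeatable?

I'd start by standardising pot filling and the control watering target, then include the same reference lines in every booking. A 15% shift between runs is common, and with usable rankings, it calls for only modest tightening.

- Use one batch of mix, fill by dry weight and pack to the same height. Remeasure drained pot capacity each run, because packing changes how much water and air a given target weight represents.
- Ask us for the light, temperature and humidity logs. If control biomass tracks total light or thermal time, book the same season or agree on a daily light target with supplementary lamps. Keep daylength fixed, since quinoa development responds to it.
- Use one seed lot, sow extra and select uniform seedlings. Start treatment at a set leaf stage.
- Fix the nutrient dose per pot, as mineral mixes hold little reserve.
- Check the balances with a known weight, and include a few unplanted pots to measure evaporation.

Harvesting five or six spare plants at loading will show whether the difference arises in the nursery or on the platform. If some drift remains, analyse log biomass with run as a block, and express drought performance relative to each run's own controls. Three reference lines with about six pots per treatment should link the bookings well.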